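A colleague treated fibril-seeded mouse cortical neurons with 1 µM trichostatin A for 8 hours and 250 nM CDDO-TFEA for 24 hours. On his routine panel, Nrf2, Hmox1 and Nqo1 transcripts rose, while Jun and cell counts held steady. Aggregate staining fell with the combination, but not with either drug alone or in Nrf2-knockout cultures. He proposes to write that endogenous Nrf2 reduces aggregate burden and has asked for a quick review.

Compare the combination's effect in wild-type and knockout neurons, because that contrast carries the claim. He has done so, and the loss of benefit in the knockout supports his reading. The single-drug controls also fit a gene that must be de-repressed before its product can be activated.

The activator becomes a concern when it stresses the neurons. With tBHQ at around 10 µM, Jun rises and α-synuclein can remain unchanged despite induced Nrf2 targets, perhaps because oxidative stress works against the benefit. That situation calls for comparing compounds by neuronal stress at equal Nrf2 activation. Here the compound was nanomolar CDDO-TFEA, and Jun and survival were unaffected, so a further comparison of activators is unnecessary.

He should write it up as proposed. For the figure, he can express staining relative to vehicle within each independent preparation and show both genotypes with confidence intervals. The wording should stay with aggregate burden after short treatment of cortical cultures, since staining does not measure how quickly protein is degraded.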